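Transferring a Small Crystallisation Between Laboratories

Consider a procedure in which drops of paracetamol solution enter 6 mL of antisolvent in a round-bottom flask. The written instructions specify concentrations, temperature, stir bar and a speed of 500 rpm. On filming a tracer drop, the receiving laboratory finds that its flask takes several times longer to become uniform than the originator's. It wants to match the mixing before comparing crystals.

Most chemists would turn up the stirrer in proportion to the delay. This assumes that mixing time varies inversely with speed, and it overlooks how far the drops fall. At this scale, doubling speed can cut the time by a factor of three to five, while a fall of a few centimetres can cut it by five to eight. Falling drops probably penetrate into the circulation, although this explanation is unconfirmed. With sluggish stirring, height may offer no advantage.

First obtain the originator's distance from tip to liquid. Then map three clamped heights against three speeds, with four or more replicates each. For every run, acidify a mixture of methyl red and thymol blue, add a drop holding equivalent base, and record the backlit flask at 240 frames per second. Mixing time is the time taken for the standard deviation of normalised green intensity, in a fixed region, to complete 95% of its approach to the final value.

Select a pair that matches within scatter, confirm crystal size and yield, and specify both settings. Remeasure for different solvents, vessels or sustained feeding.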